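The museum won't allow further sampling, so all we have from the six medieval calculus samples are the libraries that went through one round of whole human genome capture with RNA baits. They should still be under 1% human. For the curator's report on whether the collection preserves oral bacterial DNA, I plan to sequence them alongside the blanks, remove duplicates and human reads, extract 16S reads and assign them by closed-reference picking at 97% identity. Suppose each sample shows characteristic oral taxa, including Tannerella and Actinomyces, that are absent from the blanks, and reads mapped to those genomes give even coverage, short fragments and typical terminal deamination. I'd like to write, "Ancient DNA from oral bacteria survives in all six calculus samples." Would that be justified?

The unusual feature of your material is the capture, so the first question is what it could have done to the bacterial DNA. It enriches human sequences, but libraries that remain under 1% human still consist overwhelmingly of other molecules carried through the procedure. Hybridisation, washing and reamplification can favour particular lengths, base compositions or sequences resembling the baits, possibly including conserved ribosomal regions. That could distort the proportions of taxa, but it cannot create reads spread across a bacterial genome, and your sentence makes no claim about proportions.

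Could the baits or other reagents have introduced the bacteria? RNA baits should not amplify as library molecules, and any accompanying modern DNA would not be expected to show short fragments together with typical terminal deamination. Your blanks also argue against contamination at the steps they shared with the samples. Modern oral DNA from handling fails the same damage test, which you are applying to the reads from the oral genomes themselves.

Closed-reference picking at 97% is coarse for short, damaged 16S reads, and it will miss some taxa and misassign others. Here, though, it only nominates candidates. Even coverage of their genomes is separate evidence, since spurious matches tend to pile up in conserved regions. Soil organisms can carry damaged DNA too, and Actinomyces has environmental relatives, but these would not explain a characteristic oral community including Tannerella with even genome coverage. Removing human reads and duplicates prevents host sequences or a few overamplified molecules from passing for that evidence.

Finally, "all six" requires that one good library has not lent its reads to the others. Index misassignment during sequencing should also put those taxa into the blanks run alongside, where you suppose they are absent. Trace carry-over is also a poor explanation for each sample independently yielding enough unique reads to show both even coverage and a damage profile.

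If the results come out as you describe in every sample, none of these alternatives accounts for them, and the biases that remain affect abundance, which you are not reporting. Go ahead as planned. You would be justified in writing, "Ancient DNA from oral bacteria survives in all six calculus samples."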